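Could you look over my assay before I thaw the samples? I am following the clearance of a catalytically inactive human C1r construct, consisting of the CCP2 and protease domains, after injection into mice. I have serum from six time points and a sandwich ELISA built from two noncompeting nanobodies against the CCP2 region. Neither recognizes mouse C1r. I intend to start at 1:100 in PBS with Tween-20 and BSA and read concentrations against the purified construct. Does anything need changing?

Your usual diluent is a sound choice. Nanobodies against this region can miss native C1r in serum, probably because assembly with C1s and C1q into the calcium-dependent C1 complex hides their epitopes. That situation calls for 5 mM EDTA to take the complex apart. Your construct, however, lacks the N-terminal CUB and EGF domains through which C1r joins C1. It will not be assembled into the complex, so you have no need to release it.

1. Dilute the sera 1:100 in PBS with 0.05% Tween-20 and 0.5% BSA.
2. Prepare standards from the injected batch in the same buffer containing 1% untreated mouse serum. Use that mixture for any further sample dilutions.
3. Load duplicates, including predose serum as a blank, then incubate, wash and detect as usual.
4. Interpolate readings that fall within the curve and multiply by the dilution factor.
5. Check that two dilutions of each sample agree, and plot concentration against time to obtain your clearance curve.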